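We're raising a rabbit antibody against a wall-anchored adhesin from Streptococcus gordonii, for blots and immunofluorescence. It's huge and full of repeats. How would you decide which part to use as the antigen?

I'd use a folded domain of roughly 200 to 400 residues from the unique, nonrepetitive region, usually toward the N terminus. It tends to project away from the wall, so it should be accessible on cells while also providing linear epitopes for blots.

- Exclude the signal peptide, wall-spanning region and sorting signal.
- Avoid the repeats. In Hsa or GspB they are heavily glycosylated, so antibodies against a bare recombinant version may miss the native protein. Use the binding region for these.
- Set the boundaries using a solved structure or AlphaFold, keeping domains whole.
- BLAST the fragment against your strain, especially for SspA and SspB, which are very similar.

Express it with a cleavable His tag in E. coli and make 3 to 5 mg, enough for two rabbits and an affinity column. If it's insoluble, shift the boundaries or try an MBP fusion. Two KLH-coupled peptides of 15 to 20 residues are better for separating close paralogues, but less reliable for immunofluorescence.

Screen preimmune sera on your cells before choosing rabbits, since some already react with streptococci, and avoid complete Freund's adjuvant, which adds antibacterial background. Validate both applications against a deletion mutant, which you can also use to adsorb the serum.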